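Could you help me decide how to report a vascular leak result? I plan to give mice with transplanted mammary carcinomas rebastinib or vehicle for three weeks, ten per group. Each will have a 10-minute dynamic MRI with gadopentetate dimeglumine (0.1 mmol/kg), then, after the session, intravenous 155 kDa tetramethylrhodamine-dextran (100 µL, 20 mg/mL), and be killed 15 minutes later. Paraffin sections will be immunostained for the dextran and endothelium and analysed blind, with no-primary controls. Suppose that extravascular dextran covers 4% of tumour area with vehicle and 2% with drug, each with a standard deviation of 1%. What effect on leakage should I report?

The straightforward reading is that rebastinib halves the area of dextran leakage. The difference is 2 percentage points with a standard error of about 0.45, which is large relative to the scatter between mice.

Some gadopentetate may still be circulating when you inject the dextran, but to mislead you it would have to stain like dextran or alter leakage differently in the two groups. It is a small, water-soluble chelate that your antibody will not recognise, gives no signal in ordinary microscopy, and washes out during paraffin processing. At this standard dose it should have no appreciable effect on vessel structure or permeability, and both groups receive it on the same schedule. It offers no plausible explanation for a twofold difference.

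You can report that rebastinib reduced tumour vascular leakage of 155 kDa dextran, measured as extravascular dextran-positive area at 15 minutes, by about 50%: from 4 ± 1% to 2 ± 1% of tumour area (mean ± SD, ten mice per group; difference 2 percentage points, 95% confidence interval about 1.1–2.9; p < 0.001).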